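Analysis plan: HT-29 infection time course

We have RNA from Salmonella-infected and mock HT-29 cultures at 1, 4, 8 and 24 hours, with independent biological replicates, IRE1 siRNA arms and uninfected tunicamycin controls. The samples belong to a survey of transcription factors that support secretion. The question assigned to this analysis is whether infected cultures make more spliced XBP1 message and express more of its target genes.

The endpoint here is XBP1 output itself, and that determines the assay. Splicing can mislead when it is used as a proxy for all IRE1 activity, because infected cells may lose the ligase RTCB while phosphorylated IRE1 continues signalling to JNK. Evidence for that varies between laboratories, and anyone making a claim about the sensor should check early phosphorylation in their own model. Our question concerns the finished transcript, whose abundance is the answer whatever happens upstream. We will therefore use standard RT-qPCR on the existing RNA.

1. We will check RNA integrity, primer efficiency and product specificity, and require clean no-template and no-reverse-transcriptase controls.
2. We will confirm that tunicamycin increases spliced XBP1, showing that the assay detects its intended product. Runs that fail this check will be repeated.
3. We will quantify spliced XBP1, total XBP1, ERdj4, EDEM1 and SEC24D, using reference genes that remain stable during infection.
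4. For each transcript, ΔCt will be target Ct minus mean reference Ct, and ΔΔCt will be infected ΔCt minus time-matched mock ΔCt. Provided efficiencies are close to 100%, fold change will be 2^(−ΔΔCt). We will also express spliced relative to total XBP1, to distinguish more splicing from more transcription.
5. We will average technical wells, analyse biological replicates on the ΔCt scale, and give confidence intervals, adjusting for multiple comparisons.
6. We will use the siRNA arms to determine whether any increase requires IRE1. The target genes will be interpreted as downstream consequences of the same splicing event.

A reproducible increase in the spliced transcript and its targets will be reported as increased XBP1 output. If only the transcript rises, we will say so. If both remain at baseline with valid controls, the conclusion will read, "Infection did not detectably increase XBP1 output at the times sampled."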